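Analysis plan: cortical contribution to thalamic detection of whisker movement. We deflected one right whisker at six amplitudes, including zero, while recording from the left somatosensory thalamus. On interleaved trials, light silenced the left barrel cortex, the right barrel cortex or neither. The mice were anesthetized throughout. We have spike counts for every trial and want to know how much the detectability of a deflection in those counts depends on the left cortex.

A hasty report would call any fall in evoked spikes a loss of detectability, although silencing may lower spontaneous firing too. We will therefore compare stimulus trials with blanks from the same light condition.

We also considered whether the right cortex is a fair control. In animals reporting a stimulus, one-sided silencing can push choices toward "no" when contralateral and "yes" when ipsilateral, and a bilateral condition is needed to test for cancellation. Findings differ between laboratories, so any behavioral follow-up should check its own false alarms. These mice are anesthetized and make no choices, so no decision bias enters our measure. The standard comparison stands.

1. For each unit, amplitude and condition, we will compute the area under the ROC curve separating stimulus counts from blank counts.
2. We will subtract the laser-off value from each silencing value.
3. We will report the left-cortex effect, using right-cortex silencing as the control for nonspecific effects, with intervals calculated across mice.

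Our conclusions will concern thalamic coding under anesthesia.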